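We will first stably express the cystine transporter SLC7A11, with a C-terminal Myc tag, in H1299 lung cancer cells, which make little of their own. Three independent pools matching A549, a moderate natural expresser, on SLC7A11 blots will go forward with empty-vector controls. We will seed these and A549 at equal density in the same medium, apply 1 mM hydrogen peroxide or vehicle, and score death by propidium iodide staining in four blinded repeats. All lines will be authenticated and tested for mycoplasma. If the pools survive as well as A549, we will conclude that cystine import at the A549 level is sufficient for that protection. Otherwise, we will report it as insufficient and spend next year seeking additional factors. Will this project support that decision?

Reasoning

Stable integration can produce oddities in individual clones, but three independent pools with empty-vector controls largely average those away. The peroxide exposure is also reasonably controlled. Cells and medium components consume peroxide, so equal density and a shared medium give comparable starting doses, and the empty-vector cells will show whether there is any killing to protect against.

The less secure step lies between making SLC7A11 and importing cystine. The protein must fold, pair with SLC3A2 and reach the plasma membrane, where it exchanges internal glutamate for external cystine. A lysate blot counts molecules held inside the cell along with those working at the surface. You are supplying only one subunit, so its partner could be limiting, and the C-terminal tag could alter trafficking or activity. H1299 may also have a different glutamate supply to drive exchange. If only a third as much of the protein were working, matching bands would conceal a roughly threefold shortfall in import. All three pools would share that defect, so their agreement would not expose it.

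Poor survival could then mean either that A549-level import is insufficient or that you never achieved it. The first is plausible, because A549 lacks functional KEAP1 and has raised NRF2-driven glutathione synthesis and NADPH production. That very plausibility would make a transport shortfall easy to overlook. Even good survival would not establish sufficiency at the A549 level if the pools happened to import considerably more.

As it stands, the project would not securely support your decision. I am confident about that gap, though I cannot say whether your construct will actually underperform. Choose the pools by their initial rate of radiolabelled cystine uptake, matching the erastin-sensitive component to A549 under your assay conditions. With import matched, the survival comparison answers your question, and a remaining deficit would justify spending next year on additional factors.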